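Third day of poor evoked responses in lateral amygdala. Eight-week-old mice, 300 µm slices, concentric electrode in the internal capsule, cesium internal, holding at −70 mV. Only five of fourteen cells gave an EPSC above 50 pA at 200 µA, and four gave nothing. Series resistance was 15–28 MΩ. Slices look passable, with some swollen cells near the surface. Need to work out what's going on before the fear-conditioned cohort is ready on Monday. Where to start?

My best bet is that I'm not recruiting intact thalamic fibers, through electrode placement or slice level. Series resistance of 15 to 28 MΩ would blunt EPSCs but wouldn't abolish them. I'll use a naive mouse tomorrow, and start by holding one good cell while moving the electrode.

1. If a closer site rescues the response, it's placement or severed fibers. I'll choose coronal slices with visible bundles running toward LA and seat the tip just medial to it. A good external capsule response would point the same way.
2. If even local stimulation fails despite healthy spontaneous EPSCs, it's probably current delivery. I'll check the isolator battery, swap the electrode and confirm a 100 to 200 µs pulse. Passing 200 µA through 10 kΩ should give 2 V on the scope.
3. If deeper cells are also leaky and quiet, it's slice health. I'll make fresh solutions, check pH and osmolarity, change the blade and patch at least 50 µm deep. The fallback is NMDG perfusion and cutting, with about 10 minutes of recovery at 34 °C.

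Before Monday, I want most cells giving a stable 100 pA or so with series resistance under 20 MΩ, then I'll fix the protocol for all groups. Otherwise I'll postpone conditioning any untrained mice, since unreliable stimulation would swamp a learning effect.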